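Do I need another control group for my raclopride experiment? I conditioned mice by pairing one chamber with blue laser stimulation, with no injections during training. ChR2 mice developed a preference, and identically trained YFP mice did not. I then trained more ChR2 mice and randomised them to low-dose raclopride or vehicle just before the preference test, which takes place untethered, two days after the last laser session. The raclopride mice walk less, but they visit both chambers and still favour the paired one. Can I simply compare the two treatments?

Yes, compare raclopride with vehicle in your ChR2 mice as planned.

Opsin-free mice given the drug become essential when animals receive light while drugged. A drug that lowers activity can change how a mouse reacts to visible flashes, so movement caused by light delivery can pass for a surviving optogenetic effect. In that design, opsin mice must exceed controls given the same drug and light.

Your mice last received light two days before the injection. Raclopride could not have altered their response to it during training, and there is no laser to react to during the test. All stimulation happened drug-free, which is exactly the condition your YFP group covers.

Calculate each mouse's time in the paired chamber minus its time in the unpaired chamber, subtracting its pretraining score if you have one. Report each treatment's mean and their difference with confidence intervals. Include distance and crossings, since reduced movement can make preference scores noisy. A reliably positive conditioned preference under raclopride shows that its expression persists at this dose, although it may be weakened.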